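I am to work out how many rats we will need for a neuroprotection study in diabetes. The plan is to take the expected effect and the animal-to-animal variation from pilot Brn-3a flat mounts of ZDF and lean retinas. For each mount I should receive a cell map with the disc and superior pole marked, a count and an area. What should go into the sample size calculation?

The obvious move is to divide counts by areas and feed the group means and standard deviation into a power formula. But those numbers would partly reflect how far out each mount extends. Rat ganglion cells thin out towards the edge, so a mount lacking its outer 30% reads nearly a fifth denser. I could end up sizing a study around a difference in coverage.

I'll look at areas and rims first. Small mounts with intact rims would send me to total counts. If coverage is uneven, I'll superimpose the maps on the disc with superior up, close the relief cuts and retain only the territory that every mount contains. Each rat's mean density there gives me the standard deviation, s.

For 80% power at a two-sided 5% level, I need roughly 16s²/d² rats per group, where d is the smallest difference worth detecting. I'll choose d on biological grounds, since neither density measure separates ZDF from lean rats significantly at 32 weeks. I'll base the proposal on the common territory and list whole-mount values alongside.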